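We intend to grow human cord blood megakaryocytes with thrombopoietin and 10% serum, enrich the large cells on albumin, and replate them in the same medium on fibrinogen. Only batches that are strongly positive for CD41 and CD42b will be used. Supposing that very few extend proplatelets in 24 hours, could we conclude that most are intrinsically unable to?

A reviewer's first question would be whether they are megakaryocytes at all, which your markers answer.

I'm more concerned that you would be judging a terminal behaviour under conditions chosen for expansion. Cells that are still being told to cycle may put off something they are perfectly able to do. Mouse megakaryocytes make proplatelets almost exclusively in G1, and serum probably works against their remaining in it. If yours respond likewise, you would blame the cells for a limit set by the medium. You could conclude only that few form proplatelets under those conditions.

In mouse cultures, maturing in serum and withdrawing it directly after the gradient can increase formation within a day. Marrow cells respond even without their customary hirudin. Results from other labs are mixed, however, and no benefit is established in human cells, so you need to test it.

Grow at least three independent batches as planned. After enrichment, wash gently without serum and immediately divide each between complete medium and warm, serum-free base medium, keeping thrombopoietin and coating identical. Image hourly for 24 hours, and check viability. A rise in the absolute number of cells with beaded, tubulin-rich extensions would show that your original assay underestimated them.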